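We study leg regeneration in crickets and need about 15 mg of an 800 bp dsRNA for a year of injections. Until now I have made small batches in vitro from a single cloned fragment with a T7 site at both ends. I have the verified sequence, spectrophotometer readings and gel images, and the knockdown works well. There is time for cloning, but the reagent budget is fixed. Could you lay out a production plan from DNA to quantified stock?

Spend your cloning time on the promoter layout. Your polymerases currently travel toward each other and probably interfere. Outward-facing promoters with separate target copies should give roughly three to seven times more dsRNA.

1. Assemble, from left to right, three leftward terminators (such as T7, rrnB T1, T7), the target, a leftward T7 promoter, a spacer of about 225 bp, a rightward T7 promoter, the target again, and three rightward terminators. A longer spacer offers no reliable gain.

2. Keep the sense sequence on the top strand in both copies. Inverting one makes both promoters produce the same strand. Build the halves separately if the repeats hinder synthesis, and verify both after cloning.

3. Linearize in the backbone, leaving the terminators attached. Cutting at the outer target ends keeps the layout's yield advantage but gives more apparent multimers.

4. Transcribe 250 fmol of template in 20 µL for two hours at 37°C. Include your old template in a second tube.

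5. Treat with DNase and RNase T1, then purify. Tandem terminators leave single-stranded tails of varying length, and their purity benefit depends on this trimming.

6. Only now measure absorbance, so that unpaired RNA does not inflate the result. Use dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL).

7. Estimate the full-length fraction on a native gel. Multimers run more slowly, and long targets can also give shorter duplexes with either layout.

8. Multiply the mass by that fraction and divide by the pilot's reaction volume. Divide your 15 mg by this yield, in mg per mL, to obtain the production volume.

The evidence spans few targets and one set of conditions, and longer reactions might shrink the difference, so let your pilot decide. If you later produce the RNA inside E. coli, inward-facing promoters are modestly better at this length.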